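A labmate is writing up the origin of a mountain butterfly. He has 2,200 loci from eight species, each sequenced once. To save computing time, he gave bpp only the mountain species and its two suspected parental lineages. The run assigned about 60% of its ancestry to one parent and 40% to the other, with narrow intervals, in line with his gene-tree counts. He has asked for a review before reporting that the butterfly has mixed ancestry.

The reduced analysis is suitable for this claim. Leaving species out is a concern when single sequences are used to detect introgression of a few percent. Support for such a small contribution can appear or vanish as relatives and other gene-flow events enter the model, so it must be tested across species sets and models, including the full set. Here even the smaller parental share is about 40%. A shift of a few percentage points, which could erase a weak event, would leave his conclusion intact.

He can finish with the ordinary checks.

1. Keep the three species and the fixed tree. Use a uniform prior on the introgression probability φ, and state which parent's contribution it measures.
2. Set `thetamodel = linked-msci`, so that population size stays constant across the event. Allow gene flow in both directions to check that the mountain species is the recipient.
3. Run independent chains and confirm that they reach the same estimates. Analyze two random halves of the loci as inexpensive replicates.
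4. Inspect the introgression time. If it sticks at a divergence time, try the adjoining branch, then both placements together.
5. For each direction, compute B ≈ ε/Posterior(φ<ε), first with ε=0.01 and then with 0.001. B>100 supports the event, and B≤0.01 rejects it. If no samples fall below ε, say so instead of reporting an infinite value, since chain length limits the precision.
6. Report φ, its interval and B, and name the species analyzed.

The evidence that strong events are stable is limited, and he can check his own cheaply by comparing the halves and adding a different outgroup in each of two short runs. If the estimate stays large, he should report mixed ancestry as planned. He need not delay the paper for a series of eight-species models.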